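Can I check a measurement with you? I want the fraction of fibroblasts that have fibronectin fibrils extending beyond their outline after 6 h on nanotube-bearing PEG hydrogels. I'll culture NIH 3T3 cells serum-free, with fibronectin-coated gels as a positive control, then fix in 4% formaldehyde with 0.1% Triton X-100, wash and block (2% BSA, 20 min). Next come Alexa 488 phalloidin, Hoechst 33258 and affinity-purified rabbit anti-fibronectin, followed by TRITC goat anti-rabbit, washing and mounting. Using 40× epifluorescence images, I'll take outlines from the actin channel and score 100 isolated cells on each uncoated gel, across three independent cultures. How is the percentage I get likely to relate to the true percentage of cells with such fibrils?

The useful detail is that you score only fibrils extending beyond the actin outline. Triton lets the antibody reach fibronectin in the secretory pathway, but that signal lies inside the cell and won't count. With no serum or coating on the test gels, external fibrils should be the cells' own work.

Could antibody sticking to the sample be mistaken for them? It would have to form distinct threads continuous with cell edges. PEG binds very little protein, BSA covers exposed nanotube surface, and your primary is affinity-purified. Any remaining background should appear as haze, specks or a pattern shared by cell-free areas, so it is unlikely to turn a negative cell into a positive one. Choosing isolated cells also avoids crediting one cell with its neighbour's fibrils.

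Your percentage should therefore be close to the true percentage with fibrils visible at 40×. Counting 100 cells gives a standard error of at most about five percentage points per gel, so report the mean and spread across your three cultures.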